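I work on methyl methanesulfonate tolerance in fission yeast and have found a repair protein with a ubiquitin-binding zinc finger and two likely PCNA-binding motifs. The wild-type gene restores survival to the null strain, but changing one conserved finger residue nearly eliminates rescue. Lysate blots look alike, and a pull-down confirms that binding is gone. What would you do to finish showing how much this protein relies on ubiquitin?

I would delete the finger outright, preserving nuclear targeting and confirming folding and core activity. Human Polη shows why: its finger point mutants can reach chromatin poorly and protect less than a truncation without the finger. Lysate blots and pull-downs miss this. Your protein may differ, so compare both alleles for survival and chromatin association, with and without damage. If the point mutant fares worse on both counts, lost binding cannot explain the gap, and your estimate should come from the deletion. Control for anything else deleted, then mutate both PCNA-binding motifs with and without the finger to uncover compensation.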